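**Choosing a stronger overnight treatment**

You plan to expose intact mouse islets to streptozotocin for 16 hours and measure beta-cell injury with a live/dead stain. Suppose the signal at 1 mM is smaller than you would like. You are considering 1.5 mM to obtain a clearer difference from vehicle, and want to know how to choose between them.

Calling the bigger signal beta-cell death would hide the loss of other cells. In intact male C57BL/6 islets, 1 mM selectively reduces beta cells, while 1.5 mM kills almost all cells of either kind. Doses in between have no established selectivity.

Run vehicle, 0.5, 1 and 1.5 mM, each prepared fresh. With a beta-cell reporter, viability dye and counting beads, count living beta and non-beta cells, including any shed into the medium. Express each relative to vehicle. Stay at 1 mM if only beta cells decrease, and step down if both do.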